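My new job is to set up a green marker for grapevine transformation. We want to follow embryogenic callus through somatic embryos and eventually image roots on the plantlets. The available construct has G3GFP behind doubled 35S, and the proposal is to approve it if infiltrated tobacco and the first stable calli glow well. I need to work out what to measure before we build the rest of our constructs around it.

The signal has to survive differentiation, and both proposed checks stop before that. In YZ1 cotton, with pK7WG2.0 and doubled 35S, G3GFP is strong in callus and pale in four-month embryos. sfGFP and Clover stay bright there, so the promoter has not generally stopped working. The fault may lie with the variant or with silencing in certain lines.

That ranking belongs to cotton. Practical experience suggests G3GFP is serviceable in other crops, so I have no grounds to condemn it in grapevine. What I need is to follow independent lines into differentiated tissue. I can borrow the cotton comparison for that.

First, I will put sfGFP into the same vector with the same promoter, as a reference that also has to prove itself here. Tobacco will do for showing that both constructs fluoresce.

Next, I will aim for about ten independent fluorescent lines of each, plus empty-vector material. I will image every line as callus and again as embryos, matching developmental stages and letting grapevine set the timing. Settings will stay fixed, with no saturated pixels.

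Then I will subtract the appropriate empty-vector background and divide each G3GFP line's brightness by the sfGFP value for that stage.

If this ratio falls from callus to embryo in almost all lines, I will move to sfGFP. If the loss is confined to some lines, I will propagate the bright ones. If both reporters fade in everything, I will examine expression and imaging before choosing. If G3GFP embryos stay bright, I will keep it and confirm the signal in roots, since those are what we ultimately need. In each case I want several independent lines in reserve.

I will start both transformations together and hold the remaining cloning until I have seen the embryos.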